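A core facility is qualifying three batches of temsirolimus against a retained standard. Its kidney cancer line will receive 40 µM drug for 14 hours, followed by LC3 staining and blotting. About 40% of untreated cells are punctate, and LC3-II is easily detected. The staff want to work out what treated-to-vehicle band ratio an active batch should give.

Let LC3-II, L, form at rate F and clear at rate kL. Then dL/dt = F − kL, which settles at L = F/k. If drug multiplies F by a and k by b, the treated-to-vehicle ratio becomes a/b. Whenever b exceeds a, LC3-II falls even though flux increases, so requiring a ratio above one can fail active batches.

High basal flux makes this plausible, but evidence is sparse and the algebra cannot predict the direction. Measure the standard's ratio in at least three independent runs before setting limits. Chloroquine pushes k towards zero, so confirm that it prevents any fall.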